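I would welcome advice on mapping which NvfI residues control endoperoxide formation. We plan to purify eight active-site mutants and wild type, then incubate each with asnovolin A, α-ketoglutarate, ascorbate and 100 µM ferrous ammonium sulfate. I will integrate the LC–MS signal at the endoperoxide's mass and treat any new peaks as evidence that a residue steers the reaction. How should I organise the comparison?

Fix the reference reaction first. With 100 µM Fe(II), even wild-type NvfI gives a hemiacetal isomer in place of the endoperoxide. It has the same mass, so you would be ranking mutants on the wrong compound and could credit a residue with an effect of the assay mixture.

Purify all nine proteins in EDTA-free buffers and omit the iron salt. Wild type has enough metal already and then makes mainly the endoperoxide. Use 10 µM enzyme, 250 µM asnovolin A, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, at 30 °C for 2.5 hours. Include a control with 1 mM EDTA, which abolishes activity.

Run wild type with the supplement as well, to locate the isomer, and integrate the two retention times separately. A silent mutant could simply be short of metal, so retest it with about one equivalent of iron, bearing in mind that rescue is uncertain. Draw your residue map from the unsupplemented reactions, each compared with unsupplemented wild type.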